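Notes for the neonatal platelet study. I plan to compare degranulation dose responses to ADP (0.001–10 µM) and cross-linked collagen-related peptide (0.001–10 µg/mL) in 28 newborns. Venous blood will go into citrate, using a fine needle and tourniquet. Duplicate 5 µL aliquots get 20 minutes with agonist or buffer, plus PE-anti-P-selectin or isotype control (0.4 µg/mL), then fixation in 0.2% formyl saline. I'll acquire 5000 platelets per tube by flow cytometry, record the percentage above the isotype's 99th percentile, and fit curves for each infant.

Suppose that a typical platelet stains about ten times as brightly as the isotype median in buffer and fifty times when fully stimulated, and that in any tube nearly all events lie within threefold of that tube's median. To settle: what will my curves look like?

I'll start with what happens to the platelets before any agonist arrives. The tourniquet causes stasis, and the fine needle adds shear and can release ADP from red cells, so some P-selectin may already be exposed. Citrate lowers free calcium but doesn't prevent that secretion, and tube contact, pipetting and the 20-minute wait can add a little more. Dilute formaldehyde can alter background, although it comes after staining and reaches the controls too. The PE isotype reports autofluorescence and nonspecific sticking, but tells me nothing about real P-selectin on unstimulated platelets. Whatever its source, my buffer signal is ten times that background.

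That matters for the gate. If I call the isotype median 1, nearly all isotype events lie below 3, so its 99th percentile is about 3 or less. Buffer platelets have a median of 10 and span roughly 3.3 to 30. Fully stimulated platelets have a median of 50 and span roughly 17 to 150. Both populations are therefore almost entirely above the threshold. To leave most resting platelets negative, I would need their median to be below the gate, and it is more than three times higher.

Could weak neonatal responses, particularly to collagen-related peptide, change the picture? They could reduce or shift the rise in brightness, but even a platelet that doesn't respond at all already counts as positive.

My curves will be essentially flat at close to 100% for both agonists, from buffer to the top dose, and fitted EC50 values will be meaningless despite a real increase in staining of up to fivefold. I'll instead fit median PE fluorescence against dose, using each infant's buffer tube as the baseline. If I also want a percentage of responders, I'll gate on that buffer tube stained with anti-P-selectin, and include a prostaglandin E1-treated aliquot to check for activation after collection.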